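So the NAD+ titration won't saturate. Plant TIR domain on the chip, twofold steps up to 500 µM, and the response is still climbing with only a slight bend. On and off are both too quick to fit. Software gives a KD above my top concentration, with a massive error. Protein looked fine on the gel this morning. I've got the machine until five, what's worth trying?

Most likely the binding really is weak. A millimolar KD is plausible for an isolated plant TIR domain, and fast kinetics fit that, so spend the afternoon on a wider steady-state titration.

1. Check the response size first. Expected Rmax is the immobilised RU times 663 divided by the protein's mass in daltons, or about 33 RU per 1000 RU of a 20 kDa domain. If you're already above that, suspect bulk or nonspecific signal.

2. Make fresh NAD+ at about 50 mM in running buffer and readjust the pH. The free acid can overwhelm 10 mM HEPES and mimic binding, so use 50 mM HEPES at pH 7.5 with 150 mM NaCl and 0.05% Tween 20 throughout.

3. Run twofold steps from about 40 µM to 5 mM, with 30 second injections, 60 second dissociations and no regeneration. Include blanks and a repeated middle concentration, subtract both reference and blanks, and fit the plateaus.

4. If you have a spare flow cell, load an unrelated protein to a similar level and run the same series over it. A curve that bends only on the TIR surface supports binding, while similar straight lines on both point to an artefact.

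5. If the specific signal is tiny, suspect inactive protein, which a gel won't reveal. Amine coupling can damage the site or block self-association, so try capturing fresh protein by its tag if time allows.

If it still won't saturate, stop there, as higher concentrations mostly add bulk error. Report that no saturation was reached, with any KD above the tested range, and leave out the fitted number.

Plant TIRs generally need to oligomerise to form the complete NADase site, so isolated domains on a chip may never bind well. For another day, check NAD+ cleavage in solution, then try ligand-observed NMR with a catalytic glutamate mutant to separate binding from turnover.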